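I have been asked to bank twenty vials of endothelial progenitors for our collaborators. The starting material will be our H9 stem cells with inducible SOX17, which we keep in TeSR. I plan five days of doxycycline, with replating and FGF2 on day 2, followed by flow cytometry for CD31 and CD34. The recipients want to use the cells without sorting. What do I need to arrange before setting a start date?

I need time to change the maintenance medium. Inducing straight from TeSR would give the recipients a more mixed population, whereas H9 cells grown in E8 come out about nine-tenths positive for both markers. Adjusting only the doxycycline and FGF2 would leave that advantage unused. Will three passages in E8 be enough? My best guess is yes, and the flow results will let me check before I freeze anything. I will put three E8 passages on the calendar and schedule doxycycline after them.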